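A control can conceal an effect when its own preparation moves the measurement in the direction being sought.

Narcoleptic mice have sudden behavioural arrests, which a drug might prevent. Yet implanting a brainstem cannula and infusing only the vehicle can nearly abolish these episodes, possibly through stress. An effective drug then has almost nothing left to suppress.

Geochemists estimate weathering products by extracting weathered rock and subtracting the yield of freshly crushed rock. The fresh material can yield more, probably because crushing exposes reactive surfaces. The subtraction then understates the new products and may even turn negative.

The mechanisms differ, but in each case making the baseline imitates the effect.

**Worked case**

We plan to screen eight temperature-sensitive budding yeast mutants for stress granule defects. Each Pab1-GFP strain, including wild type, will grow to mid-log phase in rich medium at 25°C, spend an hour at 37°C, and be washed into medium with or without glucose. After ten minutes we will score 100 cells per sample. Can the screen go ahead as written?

Here too, the baseline is prepared by an intervention that could mimic the result. Heating corresponds to cannulation or crushing, and wild type to the vehicle mouse or fresh rock. If heat lowers its response, defective mutants will resemble it and be missed. The fed samples offer no protection, since they reveal only whether heat creates foci.

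An hour at 37°C can indeed suppress granule formation on glucose withdrawal, so the plan needs changing. Heating every strain equally cannot restore a lost response. Hold cells for just ten minutes in prewarmed 37°C medium, and retain unshifted halves at 25°C. First test wild type after 0, 10, 20, 30 and 60 minutes of heat, accepting only holds that keep induction, the starved minus the fed percentage with foci, near its unshifted value. Answer weak induction with less heat, without extending starvation, and retest negative mutants after an hour at 33°C.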